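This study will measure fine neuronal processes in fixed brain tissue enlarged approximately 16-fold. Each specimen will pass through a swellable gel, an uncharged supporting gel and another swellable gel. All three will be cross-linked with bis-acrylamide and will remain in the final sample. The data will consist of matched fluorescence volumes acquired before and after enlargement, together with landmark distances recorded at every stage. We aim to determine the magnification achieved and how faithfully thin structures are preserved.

The conventional plan would cast the gels consecutively and treat them as independent networks, overlooking the unreacted vinyl groups that each retains. Later polymerizations can bond to these groups, potentially causing uneven expansion that no single scale factor corrects.

We will therefore quench both the first gel and the supporting gel before the next monomer soak. Each will receive 0.2% APS and 0.2% TEMED in water alone for 2.5 hours at 37 °C with gentle agitation. Initiator will be removed by washing in water for 30 minutes at 37 °C and another 30 at room temperature. Label survival will be verified.

Because the contribution of quenching alone is not well established, adjacent slices will be processed without it. The primary comparison will use registered volumes to assess scale, residual distortion and process continuity.

Total expansion will be calculated as the expansion retained at the last gelation multiplied by subsequent swelling. Shrinkage in monomer will point to inadequate support. Weak final swelling will prompt checks of network bonding, acrylate quality and cross-linker content, with quenching tested before bis is reduced.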